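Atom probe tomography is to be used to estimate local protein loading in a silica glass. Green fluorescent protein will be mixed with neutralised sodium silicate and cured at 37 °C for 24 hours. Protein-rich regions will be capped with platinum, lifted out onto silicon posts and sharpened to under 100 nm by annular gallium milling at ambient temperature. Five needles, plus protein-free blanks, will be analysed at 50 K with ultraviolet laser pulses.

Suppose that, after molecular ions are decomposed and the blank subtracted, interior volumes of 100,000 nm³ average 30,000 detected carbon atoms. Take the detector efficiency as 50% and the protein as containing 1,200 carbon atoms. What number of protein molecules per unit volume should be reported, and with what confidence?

Your 30,000 detected carbons correspond to 60,000 present, or 50 protein molecules per 100,000 nm³. What matters is whether carbon is lost or added in ways that the efficiency correction and blank do not cover.

Milling at ambient temperature could heat or damage the protein, and a protein-free blank cannot correct for that. However, you are counting atoms, so unfolding or fragmentation makes no difference unless carbon leaves the volume. Heating at normal sharpening currents should be modest, direct damage is concentrated near the surface, and the interior protein is enclosed in silica. Substantial loss from gallium-poor interiors is unlikely.

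The blank should account for carbon from the silicate, platinum precursor and handling. It would not cancel glycerol or organic buffer introduced only with the protein, so it should contain the same buffer. With that ordinary matching, protein is much the likeliest source of the excess.

Carbon may also be recovered less efficiently than the nominal 50%. Some is lost in multiple hits or as neutral fragments, while CO⁺ overlaps Si⁺ near 28 Da and CO₂⁺ overlaps SiO⁺ near 44 Da. Blank subtraction cannot restore these counts. For scale, roughly a fifth to a quarter of protein carbon is in carbonyl or carboxyl groups, and missing all of that would move the estimate from 50 to about 65 molecules. That limits accuracy without undermining an estimate of loading.

I would report about 5 × 10⁻⁴ GFP equivalents per nm³, or 5 × 10¹⁷ per cm³, approximately 0.8 mM. Treat it as good to about one significant figure, with a rough systematic uncertainty of tens of percent, including reconstructed volume, and undercounting more likely than overcounting. Give the spread among the five needles, since the roughly 0.6% ion-counting error overstates your precision. The value describes the selected protein-rich regions, not the whole glass.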